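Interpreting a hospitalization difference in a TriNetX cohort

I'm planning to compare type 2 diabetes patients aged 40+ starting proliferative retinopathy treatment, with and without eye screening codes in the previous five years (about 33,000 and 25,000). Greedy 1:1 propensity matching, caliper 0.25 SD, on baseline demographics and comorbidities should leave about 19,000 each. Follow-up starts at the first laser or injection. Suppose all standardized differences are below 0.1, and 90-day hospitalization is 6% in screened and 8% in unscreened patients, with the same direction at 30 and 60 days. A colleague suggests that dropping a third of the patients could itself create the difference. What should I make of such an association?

Let's start with what propensity matching was built for: observational cohorts with overlapping groups and well-measured baseline characteristics. We have substantial overlap, since 19,000 of 25,000 unscreened patients find partners, and follow-up starts at the same clinical event in both groups.

Could discarding patients create the gap? Matching never sees the outcome, and removing people without counterparts is how it reduces confounding. Heavy pruning can worsen balance, but our standardized differences show no sign of that. We have about 1,140 versus 1,520 hospitalized patients, a two-point gap with a rough 95% interval of 1.5 to 2.5, so an unlucky subset is implausible. Trimming mainly changes whom the estimate describes.

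The assumption our records meet less well is complete measurement. Missing screening codes can mean care elsewhere or little care at all, so comorbidities may be under-recorded. Outside admissions missed in those patients would tend to shrink the gap, but hidden illness or poor access would widen it. A factor that triples admission risk, present in 30% of unscreened and 10% of screened patients, would explain all of it. That is sizeable, but a partial contribution is likely.

So we should read this as a real association in the matched patients, with about 25% lower 90-day risk among those screened, and not as a product of dropping a third. The 30- and 60-day results are consistent, though they share events. Screening probably marks better ongoing diabetes care, and we cannot conclude that the eye examination itself prevents admissions.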